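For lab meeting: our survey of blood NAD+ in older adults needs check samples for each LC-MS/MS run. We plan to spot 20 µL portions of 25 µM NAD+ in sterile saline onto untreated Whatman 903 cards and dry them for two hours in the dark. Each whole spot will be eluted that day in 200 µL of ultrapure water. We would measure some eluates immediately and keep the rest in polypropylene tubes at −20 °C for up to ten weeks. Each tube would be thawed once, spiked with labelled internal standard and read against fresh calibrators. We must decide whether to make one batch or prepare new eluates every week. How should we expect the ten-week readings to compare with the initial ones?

What could remove NAD+ from these tubes? In blood I would worry first about enzymes such as CD38, but these spots contain only NAD+ and sterile saline, eluted in ultrapure water. There is no evident source of enzymes, and microbes will not grow appreciably while frozen.

Could the card contribute something harmful? Chemically treated cards can release denaturants and buffers, but untreated 903 is essentially pure cellulose. Any loss during drying or elution would affect the initial and stored samples alike.

What about spontaneous hydrolysis? NAD+ is vulnerable to alkali and heat, whereas unbuffered water exposed to air is mildly acidic, which suits it. Acid sensitivity is chiefly a problem for NADH.

Could freezing change that? Solutes concentrate as ice forms, and a little brine may remain liquid at −20 °C. However, sodium chloride does not attack NAD+, there is no phosphate buffer to crystallise and shift the pH, and the cold slows hydrolysis greatly. A single thaw also rules out cumulative freeze-thaw damage.

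Is the solution dilute enough for adsorption to matter? At full recovery it contains 25 × 20/200 = 2.5 µM NAD+. A very polar, charged molecule at that concentration should have little affinity for polypropylene.

Might the measurement conceal a loss or invent one? The internal standard goes in after thawing, so it corrects for ion suppression and instrument drift without masking degradation in storage. Fresh calibrators mean that the reference does not age alongside the samples.

Would weekly preparation be safer? It would add spotting and elution variability to the very samples meant to reveal variation between runs, and I have found no likely storage loss to justify that.

I would make one batch, pooled and divided into single-use tubes. I expect the ten-week readings to match the initial ones within ordinary assay variation, and I am fairly confident of that.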